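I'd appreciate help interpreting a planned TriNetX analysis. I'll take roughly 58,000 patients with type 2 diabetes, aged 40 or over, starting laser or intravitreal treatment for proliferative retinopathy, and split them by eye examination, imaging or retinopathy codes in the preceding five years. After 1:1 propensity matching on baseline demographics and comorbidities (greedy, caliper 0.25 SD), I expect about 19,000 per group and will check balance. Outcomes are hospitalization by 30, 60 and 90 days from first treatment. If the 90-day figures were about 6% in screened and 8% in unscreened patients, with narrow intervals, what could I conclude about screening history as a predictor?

Let's put the counts up first. With 19,000 per group, we have about 1,140 versus 1,520 patients hospitalized. That gives a risk ratio of 0.75 and a two-point difference, with a rough 95% interval of 1.5 to 2.5 points.

Could dropping 20,000 patients manufacture those 380 extra events? Matching never sees outcomes, and much of the loss probably occurs because the smaller group runs out of partners. To create the gap, it would have to leave the groups substantially different in risk. A characteristic that triples hospitalization would need a prevalence of roughly 30% in one group against 10% in the other. Our balance check would readily expose that for measured variables, and matching is unlikely to create it in unmeasured ones. Trimming mainly changes whom the estimate describes.

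Next we consider what the records miss. Some apparently unscreened patients had eye care outside the network, which tends to dilute the contrast, as would missing their outside admissions. Conversely, sparse records can conceal kidney disease or poor glucose control, and differences in these or in access to care could plausibly supply much of two points. That would help explain why screening history predicts admission without undoing the prediction.

We could therefore conclude that, among comparable matched patients starting treatment, recorded prior eye care predicts modestly lower 90-day hospitalization, by about 20 per 1,000. We should call it recorded eye care because retinopathy codes capture more than screening. It is a useful group-level risk marker, probably reflecting engagement with care, but it would discriminate weakly between individuals and would not show that screening prevents admissions.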